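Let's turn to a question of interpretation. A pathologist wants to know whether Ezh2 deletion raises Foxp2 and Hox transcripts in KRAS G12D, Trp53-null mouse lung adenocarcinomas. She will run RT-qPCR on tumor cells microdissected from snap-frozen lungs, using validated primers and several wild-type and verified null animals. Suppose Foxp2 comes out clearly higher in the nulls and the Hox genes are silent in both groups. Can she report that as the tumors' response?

She can. Think about when this sort of comparison goes wrong. Someone grows the cancer cells as a monolayer and lets that culture speak for the tumor. In this model, monolayers switch on Hox genes after losing Ezh2, and tumoroids and tumors do not. That is why targets found in culture are chosen from tumoroids and checked against cells from the animal.

Now look at where her RNA comes from. The cells go from the lung to the freezer to the extraction tube. They spend no time in culture, so whatever makes a monolayer behave differently has no chance to act on them. She is measuring the very tissue her conclusion is about.

The ordinary analysis therefore applies. She normalizes to her reference genes, treats each mouse as a replicate, and compares the genotypes. With the readings we supposed, she writes that Ezh2 deletion raises Foxp2 in these tumors and leaves the tested Hox genes silent.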